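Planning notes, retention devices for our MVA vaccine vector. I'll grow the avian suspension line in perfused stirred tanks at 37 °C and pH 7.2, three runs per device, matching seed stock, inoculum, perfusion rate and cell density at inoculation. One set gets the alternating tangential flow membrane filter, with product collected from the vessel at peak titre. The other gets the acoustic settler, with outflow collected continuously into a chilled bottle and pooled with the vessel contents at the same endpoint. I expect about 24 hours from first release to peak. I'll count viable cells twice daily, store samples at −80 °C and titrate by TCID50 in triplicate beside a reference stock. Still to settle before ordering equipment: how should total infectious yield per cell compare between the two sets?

The main difference between the devices is where released vector waits. MVA particles are large and are mostly retained by the membrane, so they stay at 37 °C until harvest, whereas the acoustic settler lets some pass into the chilled bottle. Heat, or proteases from dying cells, could therefore lower the yield with the membrane.

The size of that penalty depends on the extra warm exposure. Release is spread over about 24 hours, so the average released particle waits roughly 12 hours or less. Poxvirus particles are fairly robust, and much MVA remains associated with cells, which both devices retain. Even free particles leave the settler vessel only gradually, at the perfusion rate. As a rough illustration, a half-life of one day would cost about 30% of the released vector. If half the product were free and the settler prevented half of its loss, the advantage would be only around 10%. A twofold gap would require mostly free vector, rapid removal and a half-life of several hours, an unlikely combination at pH 7.2 with harvest at peak titre.

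Vector could also lodge in the fouled membrane, but roughly a third to a half of the entire product would have to be trapped to give a clear difference by TCID50. With reversing flow sweeping the fibres and much of the product still in cells, a smaller loss is more likely.

Total infectious yield per cell should be about the same in the two sets, with any modest advantage for the settler probably hidden by titration and run variation. The comparison should sum titre times volume over all collected material, treat cell-associated vector identically and use the same cell-count basis. Equipment can reasonably be chosen on cost, scalability and the downstream value of continuous harvest.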